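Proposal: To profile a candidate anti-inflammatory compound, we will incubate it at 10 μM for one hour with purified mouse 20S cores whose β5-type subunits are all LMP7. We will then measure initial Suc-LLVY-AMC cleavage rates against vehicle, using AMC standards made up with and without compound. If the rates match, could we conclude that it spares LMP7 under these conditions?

Review: Compound fluorescence might distort the rates, but the matched standards allow for it.

You would be reading one subunit's condition from the activity of the whole particle, which is unsafe wherever a substitute can take over. Macrophages deprived of LMP7 build cores with standard β5, and cleavage may then look normal. Laboratories disagree about that outcome, so work in such cells needs checking with blots and knockout controls.

Substitution, though, requires a supply of β5 and the assembly of new cores. Your tubes have neither. LMP7 remains the principal site cleaving this substrate throughout the incubation, so substantial inhibition would lower the rate.

Matching rates would therefore support the conclusion that the compound does not appreciably inhibit LMP7 at this concentration and exposure time. Proceed as written, and report the ratio of rates with its replicate scatter.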